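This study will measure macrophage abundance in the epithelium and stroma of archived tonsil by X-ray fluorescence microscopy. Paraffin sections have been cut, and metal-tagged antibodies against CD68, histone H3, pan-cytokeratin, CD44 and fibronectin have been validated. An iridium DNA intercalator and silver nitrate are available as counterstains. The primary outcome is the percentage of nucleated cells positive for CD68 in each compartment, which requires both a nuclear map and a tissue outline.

Sections that receive iridium will receive no silver. Although their emission lines are distinguishable, the stains can form mixed flakes at silver nitrate concentrations as low as 10 µM. Such deposits could enter the denominator as false nuclei and would link the two signals artificially. Because excluding the silver map cannot repair the iridium map, the problem will be prevented at the bench.

Antibody-labeled sections will be washed twice with Tris-buffered saline, exposed to intercalator for ten minutes, and returned to buffer for one five-minute wash. A brief immersion in doubly distilled water will precede overnight drying at room temperature.

The outline will be computed from pan-cytokeratin, CD44 and fibronectin. Each map will be normalized as (intensity − low)/(high − low), with low and high fixed at its 0.5th and 99.5th percentiles. Values will be clipped at zero and one, and adequately stained maps will be averaged. Cells will be segmented from this composite together with iridium.

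Quality control will precede CD68 scoring. Overlays will be searched for flakes shared between channels, and Pearson coefficients will be calculated from per-cell mean intensities. Iridium is expected to track histone H3. Unanticipated associations will be located in the images before any interpretation.

After scanning, the same sections will be stained with hematoxylin and eosin and registered to the maps to confirm the compartments. Paler eosin in heavily scanned areas will not be read as a tissue difference. CD68-positive cells will then be expressed as a percentage of all nucleated cells in each compartment.

Evidence for the stain interaction is observational, and neither dilution nor chloride removal is an established safeguard. Any amendment introducing silver will therefore require spare sections stained with iridium, with silver and with both, using a water wash before silver and an initial concentration near 10 µM. Approval will depend on an absence of flakes and an unchanged nuclear pattern.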